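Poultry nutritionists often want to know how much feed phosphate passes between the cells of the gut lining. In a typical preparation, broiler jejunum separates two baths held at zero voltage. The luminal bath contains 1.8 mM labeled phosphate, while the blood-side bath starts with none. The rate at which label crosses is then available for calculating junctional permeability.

That rate may include substantial transport through cells. A saturated carrier keeps working at its maximum, which can exceed diffusion even when expression is low. Mount neighboring tissue with the gradient and label reversed, and compare directions. Matching fluxes support passive passage. If absorption is greater, subtract the reverse flux to estimate the active component, and divide the reverse flux by 1.8 mM to estimate permeability. Secretion or edge damage will bias this estimate upward. The supporting evidence is slim and comes from mice, so establish the split in your own birds.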